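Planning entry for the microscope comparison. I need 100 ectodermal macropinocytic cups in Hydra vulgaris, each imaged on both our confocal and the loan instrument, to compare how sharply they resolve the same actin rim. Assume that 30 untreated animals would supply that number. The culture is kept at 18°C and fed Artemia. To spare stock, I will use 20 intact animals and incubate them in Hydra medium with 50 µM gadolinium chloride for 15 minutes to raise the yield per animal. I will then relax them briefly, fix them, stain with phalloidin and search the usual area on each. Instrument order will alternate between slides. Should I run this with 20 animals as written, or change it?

Thirty untreated animals supplying 100 cups implies about 3.3 each, so twenty must supply five each. The treatment needs to raise the yield by half, and without any effect you would collect about 67.

The direction of the effect deserves scrutiny, because gadolinium blocks stretch-activated channels and could be mistaken for a general inhibitor of membrane activity. In Hydra ectoderm, however, tissue stretch and the associated calcium entry restrain macropinocytosis. Blocking those channels should release that restraint and increase cup formation. Intact animals are suitable, 50 µM is a reasonable blocking concentration, and fifteen minutes is adequate for structures that form within minutes. A rise of half is a modest demand. Brief relaxation followed by fixation leaves little time for the extra cups to disappear.

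Treated cups might differ in size or actin content from untreated ones, which would matter in a study of normal morphology. Here each rim is its own comparison, with the same culture history, drug exposure, fixation and staining on both instruments. A shared defect could conceal an optical difference if it erased the fine structure, but there is no particular reason to expect this short treatment to do so. Phalloidin-stained rims should still present thin, bright edges.

What does differ between the two images is that the second follows some bleaching. Alternating the order already distributes that disadvantage between the instruments. Cups from one animal will share mounting and staining quality, but twenty animals give ample spread for a paired optical comparison, and the ten additional animals would contribute little on that account.

Run it with 20 animals as written. I am fairly confident that gadolinium will raise the yield enough to supply 100 cups, and more confident that the treatment will not bias the comparison between microscopes.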